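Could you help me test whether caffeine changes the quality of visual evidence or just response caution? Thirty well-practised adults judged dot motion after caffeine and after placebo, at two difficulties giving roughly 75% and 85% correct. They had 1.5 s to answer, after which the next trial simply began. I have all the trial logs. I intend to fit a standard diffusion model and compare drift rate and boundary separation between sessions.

First establish whether caution stays constant within a trial. A familiar window can make people require less and less evidence, even when timing out costs nothing. A fixed-bound fit may absorb the resulting slow errors into drift parameters, so a change in timing strategy could look like a change in perception.

1. Tally unanswered trials by person, session and difficulty. I would expect very few.

2. Fit trial-level correctness against response time (RT) with logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0). Require b1 ≥ 0 to accommodate premature guesses, and search a grid for the breakpoint a that minimizes squared error.

3. Evaluate every curve at 1.5 s and calculate group confidence intervals. Your slowest bin would read too high because it includes earlier answers.

4. Look for three things together: a steep decline, an endpoint near 50% at both difficulties, and scarce omissions. This is the central test. Drift variability also makes accuracy fall, but enough of it to approach chance would leave too many trials unanswered.

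5. Check the extrapolation, which assumes gradual change. The RT tail should be smooth. Also run the regression on simulated fixed-bound data. If that reaches chance too, your endpoint cannot distinguish the accounts.

6. Fit a fixed-bound model and one adding an identical rising urgency signal to both accumulators, which amounts to collapsing bounds. Give both drift variability. Estimate the signal's offset and shape instead of imposing an optimal last-moment surge.

7. Compare predicted omissions and late accuracy alongside BIC, because the few late trials hardly affect the likelihood.

Then test caffeine's effects in the model that passes, letting urgency, if supported, differ between sessions too. Labs have reported mixed results, so let these checks decide. I would not assume a chance endpoint in any session where people often time out.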